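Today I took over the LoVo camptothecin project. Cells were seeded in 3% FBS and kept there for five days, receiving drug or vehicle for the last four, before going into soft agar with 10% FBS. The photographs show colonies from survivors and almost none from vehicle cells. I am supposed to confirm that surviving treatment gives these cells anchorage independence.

I must add untreated cells precultured in 10% FBS, ideally with a drug-treated partner, while keeping the 3% pair. Low-serum preculture can suppress colonies despite full-serum agar. Evidence is limited to one line, so this also checks whether ours responds that way.

I will plate equal viable numbers and subtract vehicle from treated efficiency (colonies per viable cell plated) within each serum level. If full-serum controls grow and survivors exceed only the 3% control, camptothecin may just preserve or restore an existing ability. Increases at both levels would support a broader gain.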